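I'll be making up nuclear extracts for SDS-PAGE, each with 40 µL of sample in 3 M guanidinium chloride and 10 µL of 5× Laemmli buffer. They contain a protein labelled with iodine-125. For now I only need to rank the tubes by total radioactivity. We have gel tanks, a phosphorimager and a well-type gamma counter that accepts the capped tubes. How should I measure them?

Best answer. Your mixture has two components that can precipitate each other, which matters whenever a measurement needs material to move out of the mixture. On a gel, guanidinium and dodecyl sulfate leave solid in the wells. Lanes can still resolve at a matched 3 M if you run at 80 V until the solid forms and the dye enters, then flush and change the buffer.

Your question, though, concerns everything in the tube. Precipitate may well appear, but the iodine stays inside and decays at the same rate whether dissolved or not. Put each whole capped tube in the gamma counter, count for the same time, subtract background and rank them. You needn't do anything about cloudiness.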